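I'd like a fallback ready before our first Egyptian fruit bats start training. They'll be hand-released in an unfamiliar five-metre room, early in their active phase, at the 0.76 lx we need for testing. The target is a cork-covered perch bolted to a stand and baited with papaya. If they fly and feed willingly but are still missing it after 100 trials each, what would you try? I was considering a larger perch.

Before altering the target, notice that your animals never get an easier look at the problem than the test itself provides. Conditions can be good enough to sustain a habit and too meagre to form it, as an animal that doesn't yet know where to search depends far more on detecting things at a distance.

In this species, that distant survey is probably done with the eyes. Persistent misses could therefore mean that the bats haven't learned the room, and you might rebuild a perfectly usable perch for nothing.

Turn the lights up to about 28 lx, preferably from the outset. Inexperienced bats may not learn a perch's whereabouts in near darkness, though they can return to it there once they know it. Allow free flight until they find the papaya, then release them from different places, with three minutes' rest after landings. When each has two consecutive days at 80%, restore 0.76 lx and retrain to the same standard with the stand unmoved. If one stalls, extra lit practice or gradual dimming is sensible, though untested. Hold off testing it until it passes in the dim room.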